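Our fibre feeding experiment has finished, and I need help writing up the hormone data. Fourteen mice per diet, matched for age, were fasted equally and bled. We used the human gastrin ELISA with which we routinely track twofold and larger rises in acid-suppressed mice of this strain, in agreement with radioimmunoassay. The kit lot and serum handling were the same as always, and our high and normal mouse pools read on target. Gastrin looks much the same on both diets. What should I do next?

Your next step is simply to estimate the diet effect. A human kit can give a false negative in mice when nobody has established that it responds to their own raised gastrin. Yours already follows rises as small as a doubling in this strain, under the same conditions, and both pools passed on this run. There is no reason to treat extra animals or change assay.

Check that the readings lie within the working range, then average the replicate wells so that each mouse contributes one value. Convert these to natural logs and subtract the control mean from the fibre mean. Obtain a Welch 95% confidence interval for that difference, and exponentiate the estimate and both limits to give a ratio of geometric means. If diets were assigned to whole cages, do this with cage means of the logs.

Report the ratio and interval, with a sentence describing the assay's performance in your mice. An interval covering one supports "no detectable effect on fasting gastrin", and its upper limit shows how large a rise you can reasonably exclude.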